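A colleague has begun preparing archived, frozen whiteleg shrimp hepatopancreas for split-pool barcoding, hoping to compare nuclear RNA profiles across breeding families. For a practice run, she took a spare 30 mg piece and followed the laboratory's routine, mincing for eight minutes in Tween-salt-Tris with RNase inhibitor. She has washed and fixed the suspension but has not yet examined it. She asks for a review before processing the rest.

The buffer should change before she continues. These nuclei are liberated by the thaw itself, which leaves them open to Tween damage whatever barcoding follows. The inhibitor does not protect membranes, and fixation cannot rebuild them. She should thaw another spare piece in chilled salt-Tris without detergent, limit mincing and pipetting to about two minutes in total, and clear debris with a 40 µm and then a 20 µm strainer. Because the evidence is limited, she should stain both preparations and look for unbroken nuclear outlines before committing the archive.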